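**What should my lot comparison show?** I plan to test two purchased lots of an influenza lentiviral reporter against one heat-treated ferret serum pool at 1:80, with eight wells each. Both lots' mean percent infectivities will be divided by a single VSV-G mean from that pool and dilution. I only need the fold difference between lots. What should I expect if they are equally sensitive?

**Best answer:** Your divisor is exposed to the test material, which usually matters because a shrinking divisor enlarges the result. Ferret serum can indeed inhibit VSV-G, even when heated and treated with receptor-destroying enzyme. That makes neutralization look weaker, and is why people measuring ferret titers should validate a control, starting with RdPro.

To distort a fold difference, though, the error must differ between its two sides. Yours use the very same number. Calling the lots A and B and the standard V, (A/V)/(B/V) is simply A/B. Halving V doubles both values and leaves their ratio untouched.

Expect a ratio near one, within replicate error. Run the plate with VSV-G as planned, and report the fold difference with a confidence interval from the two sets of eight wells.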